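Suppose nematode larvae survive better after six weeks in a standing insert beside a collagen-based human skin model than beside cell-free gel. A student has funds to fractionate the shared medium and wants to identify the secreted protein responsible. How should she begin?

**Most people would start fractionating. What does that assume?**

It assumes that only dissolved substances reach the larvae. Yet in this system, cells and matrix can envelop larvae despite separate inserts.

**How can she test that assumption?**

Findings vary between labs, so she should check her own wells. She should stably label the tissue's cells, repeat both conditions with identical handling for six weeks, and image the larvae. Labelled cells on them mean separation failed.

**What should she do meanwhile?**

She should report a co-culture benefit with contact not excluded, and schedule the imaging before fractionation.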